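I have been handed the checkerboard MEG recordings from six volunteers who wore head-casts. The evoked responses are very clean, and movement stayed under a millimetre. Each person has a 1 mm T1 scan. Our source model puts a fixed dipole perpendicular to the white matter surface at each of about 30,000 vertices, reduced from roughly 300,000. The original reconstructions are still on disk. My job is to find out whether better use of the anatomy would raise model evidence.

I could restore the full-resolution normals or average them over patches, but either turns the dipoles only about 10°. MEG needs roughly 15° to notice, so I expect nothing from that. Vectors linking white to pial vertices depart from the normals by about 25°, which can improve fit. I will keep identical vertices in both surfaces, orient each dipole along (p − w)/‖p − w‖ for paired pial and white positions p and w, and recompute the lead fields. The evidence is limited, so I will check that each person's free energy rises by more than 3.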